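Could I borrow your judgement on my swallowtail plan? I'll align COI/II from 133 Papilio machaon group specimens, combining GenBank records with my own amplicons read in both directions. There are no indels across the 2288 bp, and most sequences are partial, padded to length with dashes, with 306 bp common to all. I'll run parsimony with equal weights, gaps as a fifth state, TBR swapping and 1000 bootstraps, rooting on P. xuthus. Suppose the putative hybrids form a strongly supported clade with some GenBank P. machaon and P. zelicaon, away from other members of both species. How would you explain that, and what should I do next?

The first thing I notice is how the dashes will be scored. With no indels, every dash means "not sequenced", but a fifth state makes parsimony treat it as a real character. Two specimens lacking the same 800 bp would share 800 apparent matches, whereas close relatives in this group differ at perhaps a few dozen sites. Since most sequences are partial, coverage could easily swamp ancestry. Bootstrapping won't expose that, because every replicate draws hundreds of the same padded columns.

Mitochondrial introgression is plausible in these butterflies, but a clade cutting across two species is also just what shared primers or trimming would produce. I'd map each sequence's start and end positions onto the tree to see whether its members match.

Then recode the padding as missing and rerun, comparing with the common 306 bp alone, where support will be weaker. Your clade most likely reflects which stretch was sequenced, and I'd only pursue hybrid ancestry, using nuclear markers, if it survives recoding.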